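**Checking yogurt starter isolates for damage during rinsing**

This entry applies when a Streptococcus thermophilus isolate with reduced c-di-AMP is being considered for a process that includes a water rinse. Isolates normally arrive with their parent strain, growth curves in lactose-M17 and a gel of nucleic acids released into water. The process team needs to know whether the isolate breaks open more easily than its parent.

Compare final growth media, including an unsalted sugar-yeast extract broth, before declaring any isolate stable. In Lactococcus lactis, M17-based or salted media can mask this fragility. The evidence is sparse and may not transfer, so treat the first run as a pilot.

1. Maintain stocks and starters in lactose-M17, so that the inoculum is healthy.
2. Inoculate isolate and parent at 1:100 into lactose-M17, the process medium and glucose-yeast extract broth without NaCl, substituting lactose if growth requires it. A small inoculum limits protective carryover.
3. Add 0.05 to 0.2 M NaCl to separate yeast extract cultures of the isolate. These serve only as rescue controls, because protection can outlast washing.
4. Harvest equal volumes at OD600 0.5, so that lanes represent similar biomass.
5. Wash in full-strength and then tenfold-diluted phosphate-magnesium buffer. Save the washes, since early lysis can leave the final sample blank.
6. Suspend in water, centrifuge within one minute and run the supernatants on agarose.
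7. Report each result with its growth medium, because stability after one broth does not establish stability after another.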